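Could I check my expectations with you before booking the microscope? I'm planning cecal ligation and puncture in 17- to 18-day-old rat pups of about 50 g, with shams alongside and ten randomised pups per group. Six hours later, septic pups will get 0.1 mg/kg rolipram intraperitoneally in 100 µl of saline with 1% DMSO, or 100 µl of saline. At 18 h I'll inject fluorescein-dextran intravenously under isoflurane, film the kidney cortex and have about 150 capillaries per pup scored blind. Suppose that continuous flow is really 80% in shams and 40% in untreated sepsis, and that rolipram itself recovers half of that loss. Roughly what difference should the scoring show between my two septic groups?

Recovering half of a fall from 80% to 40% would bring treated pups to 60% continuous flow. The question is whether anything else differs enough between the septic groups to move that figure.

Only the treated group receives DMSO, which can scavenge radicals and dampen inflammation, so a solvent benefit could be credited to rolipram. However, 100 µl of a 1% solution contains 1 µl, or about 22 mg/kg in a 50 g pup. Protective effects generally require roughly hundreds of milligrams to grams per kilogram. This single dose would give only about 0.4 mM across body water, six hours into sepsis and twelve hours before imaging. A shift of even five percentage points is unlikely. The injected fluid, 2 ml/kg, is the same in both groups.

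The tracer deserves a thought because dextran can provoke mast cell release and hypotension in rats, and rolipram can dampen that release. To distort the comparison, a substantial reaction would have to occur during filming and still be suppressed by a small dose of a short-lived drug given twelve hours earlier. That is unlikely at tracer doses, particularly with shams flowing at 80%. Isoflurane and kidney exposure can also lower perfusion, especially if pups cool, but both groups share these steps, and ordinary control of temperature and anaesthetic depth should preserve the contrast.

The scoring should therefore show a difference of about 20 percentage points, with roughly 60% continuous flow after rolipram against 40% after saline, or about 90 versus 60 of the 150 capillaries per pup. If the standard deviation between pups is roughly 10 to 15 points, the 95% interval on that difference will be about 9 to 14 points either way. Adding 1% DMSO to the control saline would be tidy, but should not change the expected result.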